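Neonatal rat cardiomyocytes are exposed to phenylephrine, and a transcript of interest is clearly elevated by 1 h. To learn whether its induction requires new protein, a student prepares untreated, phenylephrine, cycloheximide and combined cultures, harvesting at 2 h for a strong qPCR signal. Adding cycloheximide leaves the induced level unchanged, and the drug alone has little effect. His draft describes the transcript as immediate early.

**Question 1. Does the experiment justify his description?**

No. It shows resistance at 2 h, with the class still undecided. Induction began earlier and could have been substantially inhibited before recovering. Lost feedback repression and stress kinase activation are likely, though unproven, reasons for such recovery. A quiet drug-only control cannot show what cycloheximide does in stimulated cells.

**Question 2. What should he measure next?**

Above all, he needs the first rise. He should check 0.5 h for induction, then repeat all four treatments at onset and at 2 h, using 20 μM cycloheximide added 10 minutes beforehand and matched control exposure. Wherever induction is significant, linear values give inhibition as 1 − (combined − untreated)/(phenylephrine − untreated). He should recalculate with combined minus drug-only in the numerator and flag any changed call.

**Question 3. Suppose half the induction is missing at onset. What follows?**

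The transcript is probably second phase, meaning that full induction appears to need new protein. Early losses of 20–80% conventionally receive that label despite later recovery. Immediate early status requires losses below 20% from onset onward.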